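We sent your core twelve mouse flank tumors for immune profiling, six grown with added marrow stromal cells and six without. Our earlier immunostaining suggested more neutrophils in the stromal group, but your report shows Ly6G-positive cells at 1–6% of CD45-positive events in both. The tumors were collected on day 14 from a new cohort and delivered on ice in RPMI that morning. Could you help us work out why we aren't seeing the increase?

My first suspicion is that we lost neutrophils during processing or gating, since they're fragile and that could flatten a difference.

- We should recheck the raw files for Ly6G-positive events excluded by scatter or viability gates, and check whether the prep included Ficoll or freezing, which both lose neutrophils.
- The methods may be counting different things. Gr-1 and MPO also stain monocytes, and neutrophils in necrotic areas rarely survive digestion. Percentages can also hide an overall rise in leukocytes.
- This cohort may simply show no increase.

The quickest test is blinded Ly6G staining of any retained tissue, scoring viable and necrotic areas separately. Next time, fix half of each tumor and we'll process the rest immediately, with counting beads to report cells per gram.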